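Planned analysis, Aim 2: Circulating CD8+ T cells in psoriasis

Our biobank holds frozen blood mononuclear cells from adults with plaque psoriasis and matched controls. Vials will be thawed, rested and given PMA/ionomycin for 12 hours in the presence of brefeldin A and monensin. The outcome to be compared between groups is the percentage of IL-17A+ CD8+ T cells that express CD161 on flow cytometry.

Because stimulation depletes surface CD161, seemingly by drawing it inside, surface-only detection would bias this percentage downward. We will therefore apply anti-CD161 together with anti-IL-17A, for 30 minutes at 4°C, once cells have been fixed, permeabilized with Foxp3 buffers and Fc-blocked. We will use DX12, a clone that works after this treatment. Only viability, CD3 and CD8 stains will precede fixation. The outcome will be labeled combined surface and intracellular CD161. As complete recovery is unproven, a few donors' stimulated and unstimulated cells will be stained both ways to gauge it.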